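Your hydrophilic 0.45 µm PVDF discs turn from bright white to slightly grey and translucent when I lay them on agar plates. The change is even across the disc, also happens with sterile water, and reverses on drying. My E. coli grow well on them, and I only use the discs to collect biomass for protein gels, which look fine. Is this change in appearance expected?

Yes, this is expected, and it simply means the discs are wet. Dry PVDF looks bright white because its many air-filled pores scatter light. Water has a refractive index much closer to that of the polymer, so when it fills the pores, less light is scattered and the disc looks grey and translucent, much as wet paper does. Drying lets the air back in and restores the white colour.

The even change is a good sign, because it shows that the whole disc has wetted, allowing nutrients to reach the cells from the agar. With good growth and normal gels, you can carry on as you are. If you ever see a patch stay white when laying a disc, lift the edge with sterile forceps and roll it back down to release any trapped air.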